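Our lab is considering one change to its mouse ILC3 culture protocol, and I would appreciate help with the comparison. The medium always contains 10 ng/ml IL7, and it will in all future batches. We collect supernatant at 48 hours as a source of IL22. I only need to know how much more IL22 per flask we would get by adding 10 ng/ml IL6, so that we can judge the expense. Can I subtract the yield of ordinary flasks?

Yes, you can. Such a subtraction misleads when someone credits the difference to IL6 acting alone, because IL7 can enhance the response without inducing IL22 itself, as it does in EL4 cells. Your decision concerns adding IL6 to a medium that will always contain IL7. Any cooperation between them is part of the yield you would really obtain, so an IL7-free arm would not affect your choice.

Split one cell preparation into flasks at equal density and volume, all in your standard medium. Add IL6 to half and vehicle to the rest. Harvest at 48 hours and measure IL22 by ELISA, diluting samples into the calibrated range. Multiply concentration by harvested volume, then subtract the mean vehicle yield from the mean IL6 yield. Repeat with independent preparations to see how consistent the gain is.

Report the result as the extra IL22 per flask from adding IL6 to medium containing 10 ng/ml IL7, and adopt the supplement if that gain justifies its price.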